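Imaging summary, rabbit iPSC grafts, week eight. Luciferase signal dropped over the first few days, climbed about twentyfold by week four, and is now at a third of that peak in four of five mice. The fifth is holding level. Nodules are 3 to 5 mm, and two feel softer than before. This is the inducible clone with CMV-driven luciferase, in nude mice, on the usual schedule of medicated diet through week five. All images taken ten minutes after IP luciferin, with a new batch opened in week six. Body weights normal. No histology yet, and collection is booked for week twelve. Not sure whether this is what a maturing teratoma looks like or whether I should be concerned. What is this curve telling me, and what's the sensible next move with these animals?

My best bet is that the grafts expanded while the factors were induced, then lost cells when the diet ended at week five. That can accompany maturation, but it can also mean that a transgene-dependent clone is regressing. Dependent pig grafts can shrink within days of withdrawal, though rabbit grafts may differ. With small, softening nodules, I would get histology now.

The early dip and rebound are normal. The later fall could also reflect CMV silencing during differentiation, rejection by the NK cells and macrophages that nude mice retain, or weaker luciferin. The steady fifth mouse argues somewhat against a bad batch, but the timing makes it worth excluding.

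1. Reimage this week with freshly prepared luciferin, ideally from another lot, at 150 mg/kg. Capture images every few minutes for 40 minutes, since peak timing shifts as grafts change. Restored signal points to substrate or timing.
2. Measure daily, and use ultrasound if available. Growth with falling light suggests silencing or cyst formation, while shrinkage suggests cell loss. Softness alone could mean cysts or necrosis.
3. Collect one soft, declining graft now. Freeze a piece for transgene expression and rabbit-specific PCR, and fix the rest for H&E, OCT4, Ki-67, cleaved caspase-3 and luciferase staining. Add βIII-tubulin, smooth muscle actin and SOX17, since a regressing graft may still contain all three germ layers. Organised tissues and epithelial cysts indicate maturation, and healthy rabbit tissue without luciferase indicates silencing. Dying, poorly differentiated cells favour transgene dependence, while a dense infiltrate around viable cells favours rejection.
4. Keep the others to week twelve if they hold their size and that graft is viable and differentiating. If it is mostly dead or scarred, or the others shrink over several days, collect while there is still tissue to read. Keep the steady mouse within your usual endpoints, and check that its diet really was changed.

If you need to repeat, use NSG mice, a CAG-driven reporter and a second clone. First withdraw the inducer in embryoid bodies and follow survival and light output per live cell, which tests both dependence and silencing without more animals. If the clone is dependent, try continuing the diet until grafts approach 10 mm, within your approved limits, then collect about a week after withdrawal.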